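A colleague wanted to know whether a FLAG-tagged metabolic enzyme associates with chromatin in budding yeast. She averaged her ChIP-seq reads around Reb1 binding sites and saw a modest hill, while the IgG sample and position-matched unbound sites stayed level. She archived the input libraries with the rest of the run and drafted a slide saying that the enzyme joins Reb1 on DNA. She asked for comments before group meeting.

The slide is premature. Accessible sites can produce a two- to threefold hill in input alone, despite level controls and mappability correction. She should profile matched input at both site sets, divide ChIP reads per input read at Reb1 sites by that ratio at unbound sites, and apply Fisher's exact test to the four counts. Even a significant excess can be artifactual, particularly at active promoters and highly transcribed yeast genes. If she finds one, she should rule out an input dip, then show that it disappears when she uses the same FLAG antibody on an untagged strain.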